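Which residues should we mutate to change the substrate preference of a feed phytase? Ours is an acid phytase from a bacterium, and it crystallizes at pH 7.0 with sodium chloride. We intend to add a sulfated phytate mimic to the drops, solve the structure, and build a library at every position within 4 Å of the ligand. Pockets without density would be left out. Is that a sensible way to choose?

The cutoff is reasonable, but your soak may leave you nothing to measure from. In E. coli AppA, inositol hexakissulfate loses around two orders of magnitude in potency going from glycine at pH 3.0 to acetate at pH 5.5. That likely accounts for its absence after routine soaks, and is a reason to check your enzyme.

Compare IC50 values at pH 7.0 and an acidic candidate, with and without the sodium chloride, keeping substrate constant and ionic strength matched across pH. Assuming competition, convert them using Ki = IC50/(1 + [S]/Km) and each pH's own Km.

Unless the growth solution already supports strong inhibition, move crystals to the most inhibitory pH they survive. Start with plenty of buffer, nearly saturating mimic and only essential salt, and maintain those conditions through cryoprotection.

An empty pocket does not prove that the mimic cannot bind there, and one tetrahedral peak may just be a free anion. Order the library only once an omit map shows the full ligand and its orientation.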